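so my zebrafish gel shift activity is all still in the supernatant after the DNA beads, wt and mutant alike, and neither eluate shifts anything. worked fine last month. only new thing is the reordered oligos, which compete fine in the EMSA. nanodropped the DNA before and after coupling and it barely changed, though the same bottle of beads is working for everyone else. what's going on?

Your DNA isn't getting onto the beads, and assuming these are streptavidin beads, my bet is that the new oligos were ordered or made without biotin. They would still compete perfectly in the EMSA, but stay in solution during coupling, leaving you with bare beads. Check the tube labels and synthesis report for the modification on one strand of each pair.

These are the possibilities, likeliest first:

1. The biotin is missing, or an unmodified competitor stock was annealed by mistake. Anneal the right stocks, or reorder with 5' biotin-TEG and HPLC purification.
2. The oligos carry free biotin that blocks the beads, mainly a risk if they were labelled after synthesis. Desalt them and couple to fresh beads.
3. The new stocks are much more concentrated than you think. That would hide depletion on the NanoDrop, and leftover free DNA could hold the factor in solution. Compare your readings with the bead capacity and wash thoroughly after coupling.

For a quick test, mix about 5 pmol of duplex with a severalfold molar excess of free streptavidin for 15 minutes, then run it beside untreated duplex on a native gel and stain for DNA. Include last month's oligo if any remains. Biotinylated DNA should shift almost completely. If yours doesn't, even after desalting, send the supplier the gel and ask for a remake. If it does, desalt, check the amount and recouple in fresh buffer.

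For the next run, couple at or below the beads' stated duplex capacity for 15 to 30 minutes in 5 mM Tris pH 7.5, 0.5 mM EDTA and 1 M NaCl. Confirm that the supernatant A260 drops substantially before committing any extract. If you use covalent coupling instead, check for a missing amino modifier, or Tris or ammonium salts in the new oligos.

Keep those supernatants, snap frozen at -80 °C. Your factor is still active in them, and they can go straight onto working beads.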